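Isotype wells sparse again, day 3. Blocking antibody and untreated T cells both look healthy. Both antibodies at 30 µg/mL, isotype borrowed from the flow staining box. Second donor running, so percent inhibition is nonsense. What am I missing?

Sodium azide in the isotype is the likely culprit. Flow antibodies commonly contain about 0.09%, so a 0.5 mg/mL stock used at 30 µg/mL leaves roughly 0.005%, or 0.8 mM, enough to impair T cells over three days. Check the vial's label or datasheet first.

1. Replace it with an azide-free, low-endotoxin, functional-grade isotype, matched to your blocker's species and subclass. Make sure it is unconjugated.
2. If you can't wait, exchange it into PBS through a desalting spin column, sterile filter it and recheck the concentration. This removes azide but not endotoxin.
3. On the next plate, compare the old isotype, the clean isotype and medium with matching azide, then count live cells on day 3. If azide alone reproduces the loss, you have your answer.

If the vial is already azide-free, or the clean isotype also thins the wells, suspect another additive, contamination or an effect of that antibody itself. Try a different clone and titrate both antibodies at 3, 10 and 30 µg/mL.

For the two donors you've run, calculate inhibition against untreated cells and label it provisional. Those data are still useful, but you'll need the clean isotype to show that the effect is specific.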